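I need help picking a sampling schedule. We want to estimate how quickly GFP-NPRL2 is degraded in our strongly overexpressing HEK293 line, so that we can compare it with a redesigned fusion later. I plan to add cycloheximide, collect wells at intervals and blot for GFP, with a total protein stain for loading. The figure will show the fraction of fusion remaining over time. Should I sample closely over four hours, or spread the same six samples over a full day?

Choose the four-hour schedule. Cycloheximide causes trouble when a rise in mTORC1 activity is credited to accumulating amino acids, because short-lived inhibitors are going unreplaced at the same time. Your figure, however, shows only how much fusion remains. Stopping its replacement is exactly what you need, and a short chase is appropriate.

1. Seed equal numbers of cells from one culture, with a well for each time point and matching vehicle wells. This keeps starting expression comparable.

2. Harvest the zero-time well, then add cycloheximide at the concentration you normally use to block translation in this line.

3. Collect at 15, 30, 60, 120 and 240 minutes. This fusion can be clearly reduced in about half an hour and gone within a few hours, so samples spread over a day could miss nearly the whole decline.

4. Lyse every sample in the same volume of cold buffer with protease inhibitors, and load equal shares.

5. Quantify the full-length fusion band at an unsaturated exposure, excluding any free GFP. Divide it by the total protein signal for that lane.

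6. Divide each corrected value by the zero-time value and plot the result against time. Check that the vehicle samples stay roughly level.

7. Read off when half remains. If the decline fits a single exponential, fit fraction remaining = exp(−kt) and calculate half-life = ln(2)/k. Repeat with independent cultures to see how much the estimate varies.

Describe the value as the half-life of the overexpressed fusion during cycloheximide treatment, since untagged NPRL2 at native levels may behave differently. Go ahead with the short chase, and use the same conditions when the redesigned construct is ready.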